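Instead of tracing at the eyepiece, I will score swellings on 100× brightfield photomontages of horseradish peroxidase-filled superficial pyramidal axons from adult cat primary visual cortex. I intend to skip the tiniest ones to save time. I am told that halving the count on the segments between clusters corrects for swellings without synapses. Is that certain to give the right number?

No, halving is only a first estimate. About half of those linking swellings are synaptic when tiny ones are included, and the others are vesicle-free bulges containing mitochondria. Size may predict which are which, so skipping small ones and then halving could undercount. Serial electron microscopy does remove false counts from sampled stretches, and you should use it when a conclusion hinges on the factor. For your montages, score every size, keep cluster boutons separate at about one synapse each, and report linking synapses as 0.4 to 1 times their swelling count.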